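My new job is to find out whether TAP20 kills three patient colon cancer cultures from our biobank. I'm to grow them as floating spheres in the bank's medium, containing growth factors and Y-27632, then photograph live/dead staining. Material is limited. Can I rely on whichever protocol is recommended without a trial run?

I can't trust a negative in this medium, because Y-27632 abolishes TAP20's core killing in such spheres. I can adopt the layout straight away: grow spheres with and without it, each with drug and its own vehicle.

I can't assume the outcome, since labs disagree, or that my cells tolerate withdrawal. Those need checking, and washout is only something to try. Two negatives would send me to TP53 and blockade of starvation-induced ATF4.

I'll run all four arms, and mark any negative lacking healthy, growing, unsupplemented controls as undetermined.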